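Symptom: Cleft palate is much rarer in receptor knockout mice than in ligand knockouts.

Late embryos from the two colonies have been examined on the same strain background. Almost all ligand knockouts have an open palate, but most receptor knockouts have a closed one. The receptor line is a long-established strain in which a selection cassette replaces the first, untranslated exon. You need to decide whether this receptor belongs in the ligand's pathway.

Possible cause: The strain may still produce receptor. Replacing an untranslated exon can lower expression sharply while leaving enough protein to close most palates. Years of use as a knockout do not exclude this.

Check: Run a western blot on palatal shelves collected while they are growing and fusing. Include wild-type littermates and, where possible, tissue known to lack the protein, so that faint bands can be interpreted. Establish which isoforms and fragments the antibody sees. An RNA assay cannot answer the question.

Remedy: If protein persists or the result is unclear, obtain an allele lacking the coding region or an essential exon used by all isoforms, and verify protein loss. Compare it with the established strain, ligand knockouts and wild type for cleft frequency and extent. Confirm with an independent tissue marker in sections and with a second null allele.

Decision: A match to the ligand knockout supports a shared pathway and removes the need to invoke redundancy. If the verified null is still milder, use it to breed double mutants. Acting sooner risks discarding the correct receptor or spending many litters on enhancement that cannot distinguish shared from parallel pathways.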